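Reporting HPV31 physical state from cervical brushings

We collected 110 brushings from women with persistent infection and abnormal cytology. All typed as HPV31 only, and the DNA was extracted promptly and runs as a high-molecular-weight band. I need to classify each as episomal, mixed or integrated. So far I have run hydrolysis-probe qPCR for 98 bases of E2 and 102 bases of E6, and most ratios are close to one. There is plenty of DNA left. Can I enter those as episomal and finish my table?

For now, enter them as "no E2 disruption detected". A PCR target loses signal only if a break or deletion interrupts it, so integration anywhere outside your 98 bases is invisible. Relying on E2 misses roughly one integration in four. A few extra short targets would still leave most of the genome unwatched, whereas continuous coverage recovers most of the misses with little cost in false positives.

1. Design five HPV31-specific amplicons of about 1–2 kb, with probes, covering E1, E2, E4/E5, L2 and L1. This matters most. Include the late genes and keep gaps minimal.
2. Add an E6/E7 reference of comparable length, so that shearing affects all targets alike.
3. Run each assay separately with its own standard curve. Allow a longer extension and confirm efficiency, as these are long products for qPCR.
4. Calculate R = lowest of the five copy numbers ÷ E6/E7 copies. Do not average them, because one break may affect just one amplicon.
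5. Provisionally score R above 0.9 as presumed episomal, 0.1–0.9 as mixed and below 0.1 as integrated. Repeatedly test intact controls processed like your brushings, and reduce the upper cutoff if they dip under it.
6. Work out copies per cell as 2 × E6/E7 ÷ a single-copy human gene. Flag negatives above roughly 40 copies per cell, where abundant episomes can conceal about a quarter of integrations even with full coverage.
7. Sequence junctions in a subset and see whether they match the depleted amplicons. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another restriction enzyme before rejecting a call.

Your intact, single-type DNA suits this approach. Fixed or degraded material does not, and multiple-type infections have not been validated. Note under your table that full-length tandem integrants can appear episomal, deleted episomes can appear integrated, and a negative result does not rule out precancer.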